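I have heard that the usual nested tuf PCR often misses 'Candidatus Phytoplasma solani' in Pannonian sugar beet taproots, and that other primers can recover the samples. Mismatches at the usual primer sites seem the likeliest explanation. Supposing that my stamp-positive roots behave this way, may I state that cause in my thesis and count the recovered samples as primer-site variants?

No. Nearly half of infected roots do give faint or absent bands, and fusAF1/tufBR1 followed by fusAF2/tufBR1 recovers about nine tenths of them. But consider how a recovery arises: the sample gets both different primers and another attempt. Two things have changed, so the band cannot show which one helped, let alone demonstrate a mismatch. The cause remains unsettled. Perform the rerun, describe those samples simply as recovered, and classify them as tuf-a, tuf-b or tuf-d from separate HpaII and TaiI digests run beside references on 8% polyacrylamide.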